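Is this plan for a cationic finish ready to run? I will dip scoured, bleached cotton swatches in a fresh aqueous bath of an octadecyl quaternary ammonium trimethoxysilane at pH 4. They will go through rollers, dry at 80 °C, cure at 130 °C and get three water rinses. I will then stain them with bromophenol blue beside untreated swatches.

The usual concern is wax blocking the fibre surface, but scouring has dealt with that.

With any finish that is fixed in a separate step, I look at whether it meets a rinse while still loose, since anything removed then is unavailable for fixing. Cellulose nanofibrils treated with this kind of silane at pH 4 and washed before curing keep almost none, probably because it condenses too slowly. They call for about a day near pH 8.

That loss requires the wash to come first, and your rinses come last. The liquid left after the rollers dries in the cloth, and its silane condenses there in the oven. This is ordinary pad-dry-cure finishing, so keep pH 4 and run it as written.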